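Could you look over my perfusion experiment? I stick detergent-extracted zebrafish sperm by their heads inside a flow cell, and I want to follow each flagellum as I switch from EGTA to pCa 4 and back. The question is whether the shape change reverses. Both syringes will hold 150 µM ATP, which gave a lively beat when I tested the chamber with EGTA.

Your switch could simply stop the flagella, which would look like arrest by calcium alone. Raising ATP quickens beating but leaves fewer cells active, particularly in calcium, where 150 µM may silence them all.

First load separate chambers with 50, 100, 150 and 200 µM ATP at pCa 4, with EGTA partners. Add 50 µM ADP to each to limit frequency scatter. Fill both syringes with the concentration that keeps the largest share beating steadily in calcium, probably about 50 µM. The threshold is not widely tested, so trust your counts, and accept the slower beat.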